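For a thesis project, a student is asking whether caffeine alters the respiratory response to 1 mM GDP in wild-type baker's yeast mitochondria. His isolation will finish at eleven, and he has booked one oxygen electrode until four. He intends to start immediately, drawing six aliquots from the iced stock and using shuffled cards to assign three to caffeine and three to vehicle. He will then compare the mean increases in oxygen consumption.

Question 1. What might he conclude if caffeine actually does nothing?

Answer. He might find either strong inhibition or strong activation. GDP can lift respiration about 2.3-fold in a fresh preparation's first trace, but only about 1.25-fold over the following hours. If a later increment counts as one unit, the first is about five. Whichever group draws that run averages (5 + 1 + 1)/3, or about 2.3 units, while the other averages one. Caffeine therefore seems either to cut the response by nearly 60% or to more than double it. The cards only choose the direction of the error.

Question 2. How should he spend the session instead?

Answer. He should prepare medium with 2 mM magnesium and 10 mM phosphate, omit phosphorylation inhibitors, and add 2 mM ATP before 5 mM succinate. His first GDP trace should be untreated and earmarked for separate reporting. For every run, he logs the time since isolation and subtracts the baseline from the rate after GDP.

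Some 15–30 minutes after the first trace, he begins vehicle runs and continues until two in succession agree within his normal repeatability. He then interleaves caffeine and vehicle in balanced order and compares those means. As the increment is only around 50 nmol O/min/mg, the scatter may demand more than three replicates. A closing vehicle run checks that the response stayed level.

Question 3. How can he tell that the smaller response is usable?

Answer. Besides being repeatable, it should pass an ADP check: adding 1 mM ADP after GDP should bring respiration to roughly double the baseline. Oligomycin should eliminate GDP stimulation, and he should test this last to avoid carryover. His own checks matter because the evidence covers just one strain in one laboratory and does not establish that waiting alone is sufficient.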